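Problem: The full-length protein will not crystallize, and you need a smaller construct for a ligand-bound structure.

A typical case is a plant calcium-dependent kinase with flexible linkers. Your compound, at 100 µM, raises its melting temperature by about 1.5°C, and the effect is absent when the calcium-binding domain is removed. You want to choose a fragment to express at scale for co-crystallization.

Action: Confirm that a site exists before scaling up the calcium-binding domain. Loose association with hydrophobic surface can cause a 1–2°C shift that leaves with the domain, as happens with some detergents. Such binding may give crystals with no ordered ligand.

1. Rescan every construct, including the proposed fragment, with vehicle, compound, a known ligand, and CHAPS detergent at the compound's concentration. Keep buffer, calcium, and DMSO equal.

2. Subtract vehicle melting temperatures and compare replicates. If compound and detergent track together, the scans cannot choose your fragment. Detergent results vary among labs and can be downward or upward, so check both direction and magnitude in your system.

3. Titrate by surface plasmon resonance in twofold steps from about 200 µM, if soluble, with a positive control. Require a plateau no greater than the immobilized protein response times the compound-to-protein molecular weight ratio.

4. Verify stoichiometry by titration calorimetry, remembering that weak binding may give featureless heats.

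Commit to the fragment when binding saturates with credible stoichiometry and the constructs agree. If the compound mimics CHAPS and never plateaus, treat its site as unestablished and defer the crystal screens.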